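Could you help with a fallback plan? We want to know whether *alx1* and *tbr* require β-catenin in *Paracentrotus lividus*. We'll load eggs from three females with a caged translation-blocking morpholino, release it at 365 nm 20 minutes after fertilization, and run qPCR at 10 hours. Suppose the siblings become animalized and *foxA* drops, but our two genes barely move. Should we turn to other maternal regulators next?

Most people would suspect a dud morpholino, but animalization and falling *foxA* would show that it works. I'd look instead at the interval in which production runs freely before you stop it. When a response needs only a small share of the normal supply, removing all the rest can leave it unchanged, and an essential input looks optional.

Yeast offers an example. A mutant with faulty protein import into peroxisomes can look normal because the carrier, Pex7, is in large excess, and the fault appears when the carrier is made scarce.

Your reserve is the β-catenin made in the burst of translation that follows fertilization. A morpholino cannot remove it, so you could dismiss the right regulator and spend a season hunting for another.

In this species, about 20 minutes of translation is enough to activate *alx1* and *tbr* at roughly control qPCR levels, even in embryos that become animalized. Both genes do depend on β-catenin. Your next experiment should therefore release the morpholino before fertilization, alongside siblings released at 20 minutes. Confirm that early release matches the plain morpholino phenotype and silences a reporter carrying the target site, and include irradiated uninjected and unirradiated injected controls. Sample again at 10 hours, expecting to lose both transcripts only with the earlier block.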